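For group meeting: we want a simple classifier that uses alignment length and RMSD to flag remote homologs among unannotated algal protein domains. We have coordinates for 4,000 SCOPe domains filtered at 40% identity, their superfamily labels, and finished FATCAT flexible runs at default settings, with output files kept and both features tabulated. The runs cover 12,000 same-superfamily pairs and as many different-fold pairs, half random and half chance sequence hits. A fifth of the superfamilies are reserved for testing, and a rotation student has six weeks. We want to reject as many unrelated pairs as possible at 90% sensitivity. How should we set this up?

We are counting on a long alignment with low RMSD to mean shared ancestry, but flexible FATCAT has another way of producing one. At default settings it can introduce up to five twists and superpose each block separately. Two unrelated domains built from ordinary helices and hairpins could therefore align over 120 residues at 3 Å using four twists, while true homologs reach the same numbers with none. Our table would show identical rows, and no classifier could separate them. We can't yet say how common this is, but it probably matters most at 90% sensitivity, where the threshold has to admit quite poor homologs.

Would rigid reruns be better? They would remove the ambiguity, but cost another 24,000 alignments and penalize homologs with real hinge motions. Do we have to score the matches with the same freedom that we used to find them? The saved files list the paired residues, and we have the original coordinates, so we can superpose each matched set as one rigid body without realigning anything. Unrelated domains stitched together from similar fragments should then fit badly, while homologs with a shared overall arrangement should mostly still fit. Counting twists would recover less, since a slight bend and a wholesale rearrangement each count as one. Hinged homologs could still suffer, so the gain needs measuring.

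The student will keep FATCAT's matches and recompute RMSD from a single superposition of all matched Cα atoms in the unbent structures, with outlier rejection turned off. We'll fit logistic regression on that RMSD and length, with the tabulated version as a baseline, and fix each threshold at 90% sensitivity within the training superfamilies. Then we'll open the reserved set once, reporting achieved sensitivity and rejection of each kind of negative.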